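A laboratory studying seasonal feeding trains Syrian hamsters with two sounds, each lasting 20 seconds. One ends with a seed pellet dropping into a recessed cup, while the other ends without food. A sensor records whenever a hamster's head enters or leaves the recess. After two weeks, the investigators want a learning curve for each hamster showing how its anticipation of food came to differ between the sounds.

These records arise when an unseen expectation of food drives movement. One hamster turns expectation into long stays, another into frequent visits, another into prompt arrival.

Describe each trial by entries, percent time and reversed latency (20 seconds minus first-entry latency), with zeros for inactivity and a fixed rule for occupancy at onset. Approximately,

measure = baseline + sensitivity × expectation + noise.

Sensitivities differ by measure and hamster. Where time's sensitivity is near zero, neither time nor its ratios reveal learning.

To remove baselines and units, calculate z = (value − mean)/SD within each hamster, across both sounds and all sessions, preserving their differences.

Measures sensitive to expectation now vary together. The first principal component, the direction of greatest variance, estimates this shared pattern:

PC1 = w₁z(entries) + w₂z(time) + w₃z(reversed latency).

Because sensitivities are individual, fit the weights separately for every hamster, without sound labels. Orient scores toward approach and average by sound and session.

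Drift also produces shared variance, sensitivities can change with training, and transfer to hamsters is an assumption. Therefore publish the three raw curves and check PC1 against them.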